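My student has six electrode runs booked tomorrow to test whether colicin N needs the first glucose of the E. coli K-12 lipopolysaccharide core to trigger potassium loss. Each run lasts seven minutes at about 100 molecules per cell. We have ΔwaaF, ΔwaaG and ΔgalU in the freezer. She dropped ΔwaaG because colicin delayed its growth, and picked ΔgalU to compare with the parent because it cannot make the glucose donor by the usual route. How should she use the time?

Bring back ΔwaaG, which lacks the enzyme that attaches the glucose. It can stall in growth yet show no efflux over seven minutes. Blocking donor supply is not equivalent: ΔgalU responds almost like the parent, probably through leftover receptor, and would wrongly suggest that glucose is unnecessary. Tomorrow, run the parent, ΔwaaG and ΔwaaF, the safest negative, each with and without colicin. Repeat on two more days, comparing drift-corrected initial slopes. Count a strain as negative only when its treated and untreated traces agree, whatever its growth suggests.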